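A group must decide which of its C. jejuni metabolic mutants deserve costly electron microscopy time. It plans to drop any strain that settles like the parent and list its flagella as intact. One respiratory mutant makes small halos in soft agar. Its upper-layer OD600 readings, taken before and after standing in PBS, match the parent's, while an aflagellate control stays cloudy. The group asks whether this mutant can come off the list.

**1. How do these readings arise, and what do they establish?**

Flagella help cells stick together, and the clumps sink, lowering the OD near the surface. Clumping also depends on the liquid. Partly impaired cells can settle normally in PBS or plain Mueller-Hinton broth, so the cloudy control establishes only that complete loss is detectable.

**2. What should be measured before the decision?**

The group should stand triplicate 5 mL suspensions at OD600 1.0 in Mueller-Hinton broth containing 0.002% Tween-20, using glass tubes at room temperature. It should read the top 1 mL initially and at 24 hours, then calculate 100 × (initial OD − later OD) / initial OD. Waiting until 48 hours can erase the difference. Because the recipe has little validation across genes, PBS and plain broth belong alongside it.

**3. Can the mutant be dropped?**

It cannot be dropped on the PBS result. Reproducibly reduced settling with Tween-20 would make it a priority for microscopy. Even another negative result would not prove its flagella intact, especially given the small halos.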